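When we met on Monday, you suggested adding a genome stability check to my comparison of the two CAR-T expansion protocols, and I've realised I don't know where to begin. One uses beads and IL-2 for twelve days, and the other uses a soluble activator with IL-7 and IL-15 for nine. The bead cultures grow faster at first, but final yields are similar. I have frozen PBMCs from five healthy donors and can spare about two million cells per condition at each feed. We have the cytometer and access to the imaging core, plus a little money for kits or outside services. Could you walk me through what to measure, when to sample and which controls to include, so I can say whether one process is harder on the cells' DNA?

I would use micronucleus frequency as the main endpoint, with γH2AX flow as supporting evidence. Micronuclei reflect chromosome breakage or loss, whereas γH2AX also rises with normal proliferation and could make the bead cultures look worse simply because they grow faster.

Run all five donors through both protocols in parallel, with the same CAR vector. Sample on days 0, 3, 6 and 9, plus day 12 for beads, always before feeding. Record cumulative population doublings, so you can compare at similar expansion as well as at final harvest.

For flow, pulse half a million cells with 10 µM EdU for an hour, remove any beads, add a fixable viability dye and fix. Stain for γH2AX, cleaved caspase-3 and DNA content, with CD4 and CD8 if possible. Compare median γH2AX within each cell cycle phase in live, non-apoptotic cells, staining each donor's samples together.

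For micronuclei, take a million cells around day 6 and at harvest. Add cytochalasin B at 6 µg/mL for about 24 hours in their usual medium, then cytospin, fix and stain with DAPI. Have the core score 1,000 to 2,000 binucleated cells per sample, blinded. Pilot this first, because late cultures may divide too slowly and need longer or an identical restimulation in both arms.

Use an hour of 10 µM etoposide as the flow positive control and 1 to 2 Gy before cytochalasin for micronuclei. Include a fluorescence-minus-one control and a shared fixed reference in each flow run. Day 0 cells show donor background, but are too quiescent to set gates for activated cells.

Freeze the remaining cells, and spend the outside budget on karyotyping final products if micronuclei differ. Analyse paired differences with donor as the replicate, and report confidence intervals. Consistently more micronuclei at comparable doublings would suggest a harsher process, although five donors cannot exclude a small difference.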